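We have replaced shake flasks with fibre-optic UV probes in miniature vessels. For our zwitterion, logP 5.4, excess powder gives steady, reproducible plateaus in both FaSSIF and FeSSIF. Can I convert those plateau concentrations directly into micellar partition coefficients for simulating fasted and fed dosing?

Add some vessels first. Those media lack oleic acid, which can roughly halve a lipophilic zwitterion's fasted solubility and push fed solubility up or down depending on pH. Even precise plateaus may therefore exaggerate fasted exposure and hide part of the food effect.

Run each medium with and without oleic acid/cholesterol (0.53/0.027 mg/mL fasted, 6.5/0.72 mg/mL fed), using pH 6.5 for fasted and pH 5, 6.5 and 7 for fed. Fit the plain and supplemented pairs separately and simulate both. This behaviour is not widely established, so test the predictions against fasted clinical exposure.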